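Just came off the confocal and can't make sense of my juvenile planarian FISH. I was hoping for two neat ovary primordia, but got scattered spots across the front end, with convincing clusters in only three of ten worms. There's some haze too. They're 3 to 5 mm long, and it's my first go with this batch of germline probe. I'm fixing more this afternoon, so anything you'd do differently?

My best bet is that the worms are too young for consistent ovaries, and the scattered spots are background. At 3 to 5 mm, ovary primordia can be tiny or absent, so your three positives may be real. This afternoon, fix some larger juveniles and a few mature sexual adults alongside them, keeping the sizes separate.

I'd consider these causes, in order:

1. The ovaries haven't developed yet. Check whether the positives were your largest worms, and look for paired ventral clusters just behind the brain, beside the nerve cords. Clean adult ovaries with negative small juveniles would support this.

2. The new probe is giving background. Suspect this if spots lack a DAPI nucleus or also appear with a sense probe. Check the probe on a gel, try threefold and tenfold dilutions, and keep stringency washes at 56°C with prewarmed solutions.

3. Detection reagents or mucus are causing specks and haze, which will persist without probe. Spin the antibody, block in 5% horse serum with 0.5% Roche Western Blocking Reagent, and wash at least six times for 20 minutes. Signal in unused channels points to autofluorescence instead.

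4. Some spots are real germ cells. Markers such as nanos also label testis primordia, so look for cytoplasmic signal around dorsolateral nuclei. Use individual slices, since projections mix these with the ovaries.

For today's fixation, choose animals starved for about a week. Remove mucus with 5% NAC in PBS for 5 minutes, then fix in 4% formaldehyde in PBS with 0.3% Triton for 20 minutes. Adults usually need more, around 10% NAC for 8 minutes and up to an hour of fixation. Dehydrate into methanol, and before hybridizing, bleach in formamide and peroxide under bright light for about two hours.

Set aside a few worms for no-probe controls and a proven probe batch, if available. If adult gonads stain only with the proven batch, remake the new one.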